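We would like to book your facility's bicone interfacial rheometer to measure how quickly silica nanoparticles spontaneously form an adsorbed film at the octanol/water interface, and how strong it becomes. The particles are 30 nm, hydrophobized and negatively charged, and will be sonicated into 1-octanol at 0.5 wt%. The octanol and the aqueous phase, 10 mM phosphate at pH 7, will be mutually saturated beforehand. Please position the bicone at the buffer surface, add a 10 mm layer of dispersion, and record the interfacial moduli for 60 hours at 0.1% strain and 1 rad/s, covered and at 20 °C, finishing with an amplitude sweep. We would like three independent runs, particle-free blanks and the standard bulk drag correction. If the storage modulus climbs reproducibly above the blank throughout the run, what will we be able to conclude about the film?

A 10 mm layer at 0.5 wt% holds roughly a thousand times the silica needed for a monolayer. Even in octanol, about nine times as viscous as water, I estimate that diffusion could deliver that monolayer within minutes. Coverage should then level off, so a modulus still climbing after 60 hours needs another explanation.

Slow adsorption is possible, since charged particles can face a barrier and the low interfacial tension makes attachment relatively weak. An adsorbed film could also stiffen by rearranging. But the dispersion sits above the interface, so anything that settles lands where the bicone measures. Single particles would fall only about 15 micrometres during the run, and diffusion would keep them spread out. Aggregates a few hundred nanometres across could fall hundreds of micrometres, delivering several monolayers' worth even if only a fraction of the silica were clustered. Sonication often leaves such aggregates, and more may form in wet octanol. The longer I record, the greater the risk that I am measuring a sediment.

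Mutual saturation, the cover and constant temperature make solvent transfer and evaporation unlikely causes, and the blanks should reveal instrument drift. However, the blanks contain nothing that can settle, and the drag correction assumes uniform bulk liquids, so it would assign a deposit's stiffness to the interface. Settling could reproduce well across three runs, and a deposit could yield in the amplitude sweep much as a film does.

I would therefore conclude only that the particles build an elastic structure at or near the interface. I am confident that the curve alone could not establish an adsorption rate or the strength of an adsorbed film, though I cannot tell how much settling will occur.

I would book the runs with one addition, a comparison using dispersion centrifuged to remove aggregates and matched in silica concentration. If the prolonged rise shrinks or vanishes, settling is the likely cause. If it is unchanged, and light scattering shows that this dispersion stays unaggregated for 60 hours, an adsorbed film becomes the reasonable reading.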